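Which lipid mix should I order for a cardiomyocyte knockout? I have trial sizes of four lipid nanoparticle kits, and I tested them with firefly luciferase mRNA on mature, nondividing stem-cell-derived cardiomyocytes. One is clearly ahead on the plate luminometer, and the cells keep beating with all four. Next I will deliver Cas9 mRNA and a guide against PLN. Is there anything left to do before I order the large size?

Best answer: Hold the order and keep all four kits. Luciferase reports delivery of one transcript, while editing needs a much longer mRNA and a small guide working in the same cell. With that change of cargo, a kit that glows several times brighter can edit worse. Evidence on how often this happens is thin, so check directly. Load each kit with Cas9 mRNA and your PLN guide, treat at least three wells each at equal RNA dose, and sequence at about two weeks. Choose on mean indel fraction and viability.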